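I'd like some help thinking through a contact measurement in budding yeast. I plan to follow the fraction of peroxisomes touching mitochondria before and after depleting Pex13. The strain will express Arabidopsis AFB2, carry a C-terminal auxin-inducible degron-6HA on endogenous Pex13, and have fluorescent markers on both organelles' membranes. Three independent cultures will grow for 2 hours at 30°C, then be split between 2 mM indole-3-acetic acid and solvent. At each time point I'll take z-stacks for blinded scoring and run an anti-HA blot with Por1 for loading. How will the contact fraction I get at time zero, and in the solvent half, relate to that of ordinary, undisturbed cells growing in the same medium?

My first thought is whether these cells already lack Pex13 function before they see auxin. If the tag disabled it, import would have failed for generations and time zero would be a mutant baseline. However, Pex13's C-terminal SH3 region faces the cytosol, and the yeast protein generally tolerates C-terminal fusions. A degron with six HA epitopes is unlikely to abolish its activity. The HA blot can't demonstrate function, but punctate localisation of a PTS1 reporter would.

Next I wonder about degradation without auxin. Some degron systems leak appreciably, but AFB2 tends to cause little basal turnover. Any leak would have to lower Pex13 enough to limit import, and I doubt a modest reduction would do that. Comparing the HA signal with and without AFB2 would reveal a large loss.

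Then there is the handling. Two hours is only about one doubling, so cells taken straight from a saturated culture could still be remodelling their mitochondria, and the solvent half would drift. With an exponentially growing starter in the same medium, that concern disappears. Splitting the culture is mild, and a 0.5 to 1 M auxin stock means only 0.2 to 0.4% solvent, which is unlikely to shift contacts noticeably.

So I expect the time-zero fraction to be about the same as in ordinary growing cells scored with the same markers, and the solvent half to stay near that value. I would use a log-phase starter and treat both as reasonable baselines, comparing each auxin sample with its time-matched solvent partner.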